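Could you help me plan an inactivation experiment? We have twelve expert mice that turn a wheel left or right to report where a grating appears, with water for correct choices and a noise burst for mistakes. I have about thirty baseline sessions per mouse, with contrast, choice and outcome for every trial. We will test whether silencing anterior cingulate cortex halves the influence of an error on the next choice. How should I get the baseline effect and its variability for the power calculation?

Base the calculation on engaged trials, identified with a latent-state model. Mice sometimes ignore the grating and keep choosing one side. Experts otherwise err so rarely that these episodes can make a pooled estimate show repetition when engaged mice switch. You could power your experiment for an effect of the wrong sign.

1. Within sessions, set win_k to the choice k trials back (right +1, left −1) if rewarded, and zero otherwise. Define err_k likewise for errors. For each mouse, fit seven lags: logit P(right) = session bias + contrast terms + Σ(a_k·win_k + b_k·err_k). Negative b_k means switching.

2. Check for positive error weights that barely decay with lag, and for repetition that rises over consecutive errors. Both suggest contamination.

3. Fit a GLM-HMM, a hidden Markov model with a logistic choice rule per state, using stimulus and bias inputs and multiple initialisations. Compare one to four states by likelihood on held-out sessions. Left and right biases may need separate states. Trimming session ends would miss episodes from which mice recover.

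4. Identify engaged states by steep psychometric curves and few easy errors. Assign trials at posterior probability above 0.8, then check other thresholds.

5. Refit engaged and disengaged trials separately, keeping lags from the original sequence. Report both beside the pooled weights, with error counts and intervals across mice.

6. Repeat the contamination checks on engaged trials. Removing repetitive runs can itself create apparent switching, so simulate state-switching mice without history effects, run the whole procedure, and compare your weights with that null distribution.

Plan around the engaged b_1, its spread across mice and the number of engaged errors per session. Pooling suffices if one state predicts equally well and neither warning sign appears. Evidence for sign reversal comes from one task, so never tune the states to obtain switching.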